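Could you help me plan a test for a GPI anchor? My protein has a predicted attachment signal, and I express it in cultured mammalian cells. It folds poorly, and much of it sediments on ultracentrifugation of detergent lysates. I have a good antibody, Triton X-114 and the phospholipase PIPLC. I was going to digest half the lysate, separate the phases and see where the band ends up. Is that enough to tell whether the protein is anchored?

Your protein aggregates, so some may stay aqueous even when anchored, probably because its lipid is hidden. Unfold it first, remove the denaturant, and only then digest.

Lyse in PBS with 2% Triton X-114, saving some for native partitioning. Per reaction, combine 120 µL lysate with 120 µL of 6 M guanidine hydrochloride, giving 3 M. After 45 minutes at room temperature, add 150 µL lysis buffer and 1 mL wash buffer (0.1% Triton X-114 in PBS). Give it 10 minutes at 37°C and 10 minutes at 21,000 × g, unchilled.

That dilution leaves about 0.5 M guanidine, enough to cause a false negative with PIPLC. Therefore, draw off all the aqueous layer and redissolve the roughly 50 µL detergent layer in 550 µL wash buffer on ice. Incubate with or without 8 U PIPLC for 2.5 hours at room temperature, separate again and blot.

Enzyme-dependent loss from detergent indicates an anchor. These are starting conditions, so check an endogenous anchored protein too, and wash again if it fails to move.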